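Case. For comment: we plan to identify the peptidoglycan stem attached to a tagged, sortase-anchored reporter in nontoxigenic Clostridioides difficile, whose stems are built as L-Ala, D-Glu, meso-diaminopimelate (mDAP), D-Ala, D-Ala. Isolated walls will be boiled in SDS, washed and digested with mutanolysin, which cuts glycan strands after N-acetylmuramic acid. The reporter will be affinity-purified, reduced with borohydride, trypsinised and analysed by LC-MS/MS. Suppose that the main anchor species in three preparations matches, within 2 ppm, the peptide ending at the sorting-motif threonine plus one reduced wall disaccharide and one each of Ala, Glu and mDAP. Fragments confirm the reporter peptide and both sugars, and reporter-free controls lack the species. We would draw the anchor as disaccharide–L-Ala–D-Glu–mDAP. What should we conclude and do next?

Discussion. Let's see whether any other structure could reasonably give that mass. At around 2,000 daltons, 2 ppm is 0.004 daltons, so an extra alanine at 71, an acetyl group at 42 or an amidation at about 1 cannot hide. Composition is secure, but mass alone doesn't give order.

Could our single alanine be the D-Ala in position four? That would be tempting in a sugar-free fragment, but ours carries both sugars. The stem is built outward from muramic acid through L-Ala and D-Glu to mDAP, so connecting those components uses up the only alanine. Borrowing residues from a cross-linked neighbour doesn't help, because that would require a second mDAP.

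What about a free muropeptide sticking to the reporter peptide? A noncovalent pair would be 18 daltons heavier than the condensed product, and it would have to survive purification and chromatography. An unrelated wall fragment fails too, given the reporter fragments and its absence from the reporter-free controls.

The attachment point deserves a moment. I know that much of the glucosamine in C. difficile is deacetylated, which offers another amine. However, sortases ordinarily use the stem's free amine, here on the mDAP side chain, and nothing we've seen suggests otherwise. That bond is inferred from known chemistry, and the stem's order would be the same either way.

Then should two missing alanines worry us? Mutanolysin cuts glycan, borohydride reduces the sugar, and neither trypsin nor hot SDS should neatly remove those residues. The cell has carboxypeptidases and L,D-transpeptidases that can shorten stems, with tens of minutes to hours in which to act. A tripeptide in mature wall is therefore unsurprising. It doesn't reveal the stem's length when sortase used it, but we asked what is attached to the recovered reporter.

With three preparations agreeing, I'm confident enough to proceed without another experiment. Let's report the main recovered anchor as disaccharide–L-Ala–D-Glu–mDAP and draw it that way, with the threonine joined to the mDAP side chain as sortase chemistry predicts.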